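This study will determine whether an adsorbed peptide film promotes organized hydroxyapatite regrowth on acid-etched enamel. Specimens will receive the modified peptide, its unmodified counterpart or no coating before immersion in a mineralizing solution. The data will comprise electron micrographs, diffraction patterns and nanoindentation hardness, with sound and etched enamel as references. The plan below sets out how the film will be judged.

Mineral found on enamel can come from surface-directed growth or from spontaneous precipitation. In strongly supersaturated buffer, precipitation probably dominates, even with trace fluoride, and can make an effective film resemble the controls.

The primary comparison will therefore use specimens held for six days in artificial saliva of documented composition, replaced daily. Day-three specimens and a concentrated-buffer arm will be secondary.

The primary medium must show no sediment or increase in 405 nm extinction over one enamel-free day at 37 °C. Failing that, calcium, phosphate or pH will be reduced and the check repeated. A pilot should show little deposition on either control.

Success requires aligned crystals continuous with enamel in cross-section, plus hardness recovery, (treated − etched)/(sound − etched), exceeding both controls. Hydroxyapatite peaks alone will not count.

Disordered deposits across all groups will trigger a review of the medium before any negative verdict. Thin ordered growth confined to coated specimens will trigger longer incubation.

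Because these conditions derive from one peptide family in vitro, the pilot will also check their suitability.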